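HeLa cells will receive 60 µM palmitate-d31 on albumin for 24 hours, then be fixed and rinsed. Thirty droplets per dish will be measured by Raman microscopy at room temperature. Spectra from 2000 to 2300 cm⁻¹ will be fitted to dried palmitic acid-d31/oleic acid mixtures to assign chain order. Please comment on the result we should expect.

Overlap from protein bands is no concern, because your window is essentially free of them. The weaker point is that the calibration varies a recipe in order to mimic a structure. If the ingredients don't combine evenly, changing their proportions can alter the spectrum without ever producing the structure sought.

That is probably why these two acids fail to reproduce palmitate-loaded droplets. Expect a narrow, low-wavenumber cellular band, systematic residuals, and unreliable order values. Using only the liquid mixtures would bias those values toward disorder.

DPPC-d62/DOPC mixtures cover nearly all of the cellular range, so amend the protocol as follows.

1. Mix DOPC/DPPC-d62 in chloroform at ratios of 0–8, every 0.5, and dry on calcium fluoride.
2. Confirm agreement among about ten positions per spot.
3. Subtract slopes, normalize, interpolate across ratios, and fit the cells with measured background included.
4. Expect droplets close to pure DPPC-d62, and record those peaking at lower wavenumber as out of range.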